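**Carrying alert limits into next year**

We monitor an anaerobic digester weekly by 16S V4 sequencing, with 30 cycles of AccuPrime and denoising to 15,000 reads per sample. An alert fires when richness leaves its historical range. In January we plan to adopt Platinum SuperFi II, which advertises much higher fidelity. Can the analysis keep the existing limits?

**Best answer:** Those limits include the background errors of your present method. A replacement sold on reducing one error may push another in either direction, shifting the baseline.

Here the other is chimeras, hybrids of related templates that can count as extra taxa. More of them could trigger false alerts or mask a real loss. Some high-fidelity enzymes give several times AccuPrime's rate, although I can't say that yours will, and figures for original Platinum don't transfer.

Fidelity cannot settle this. Denoising already erases most base errors, while chimera detection is incomplete. Before January, run both enzymes on a mock community and stored digester extracts, at 30 cycles and fewer. Determine the chimera percentage from the mock's references, rather than from what your caller removes. Switch only if chimeras, denoised errors and yield justify it, and then establish a fresh baseline for the alerts.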